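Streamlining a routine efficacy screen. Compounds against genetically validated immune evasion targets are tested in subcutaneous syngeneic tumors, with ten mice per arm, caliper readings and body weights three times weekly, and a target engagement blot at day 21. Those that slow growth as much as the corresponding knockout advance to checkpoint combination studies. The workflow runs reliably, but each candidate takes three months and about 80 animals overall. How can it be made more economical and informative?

Move target engagement to the front, so that inadequate compounds fail within days of dosing.

1. Compare potency in tumor cells with toxicity to activated T cells in culture.
2. Dose three tumor-bearing mice per level, plus vehicle, for five days, and require engagement at peak and trough. Count CD45+ cells per milligram too, since a drug also reaches leukocytes and can lower infiltration where the knockout raises it, despite stable body weight.
3. Run survivors together against shared vehicle and knockout arms, sizing groups from your historical variance. Add endpoint immune profiling.
4. Test finalists on knockout tumors and in Rag2-deficient or CD8-depleted hosts, since matching knockout growth doesn't establish mechanism. Activity against knockout tumors suggests host or off-target effects. Advance those that match the knockout's immune dependence and direction of infiltration.

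If early counts hold up, I'd also include anti-PD-1 arms in the first efficacy study when the knockout mainly sensitizes to checkpoint blockade, because your current cutoff could discard useful combination partners. Immune mismatches vary by compound and model, so check the new criteria against past candidates before switching.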